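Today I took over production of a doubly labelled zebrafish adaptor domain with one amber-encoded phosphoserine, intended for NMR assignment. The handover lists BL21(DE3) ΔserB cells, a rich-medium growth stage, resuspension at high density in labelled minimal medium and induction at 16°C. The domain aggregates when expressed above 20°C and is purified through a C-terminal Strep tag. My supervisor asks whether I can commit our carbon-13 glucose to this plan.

What would make me hesitate is a host without release factor 1, such as a B95 derivative. In that background, concentrated cultures expressed in the cold can insert ordinary amino acids at the amber position, and a generous yield hides the missing phosphate. I would then need complete labelled medium, a light inoculum and a warmer shaker.

Our cells are BL21(DE3) ΔserB, which still make that factor. A missed insertion will usually end the chain, and anything ending early lacks the Strep tag and should wash through the resin. I have no reason to pay for a different medium or risk aggregation by raising the temperature.

My answer is yes. I will grow the biomass, pellet it gently and resuspend it in the labelled minimal medium, making sure the recipe covers this strain's serine requirement. Then I will induce at 16°C and purify as written. Before booking the spectrometer, I will do the normal quality checks for any phosphoprotein, running Phos-tag against an unmodified control and measuring intact mass. A species 80 Da light would suggest dephosphorylation.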